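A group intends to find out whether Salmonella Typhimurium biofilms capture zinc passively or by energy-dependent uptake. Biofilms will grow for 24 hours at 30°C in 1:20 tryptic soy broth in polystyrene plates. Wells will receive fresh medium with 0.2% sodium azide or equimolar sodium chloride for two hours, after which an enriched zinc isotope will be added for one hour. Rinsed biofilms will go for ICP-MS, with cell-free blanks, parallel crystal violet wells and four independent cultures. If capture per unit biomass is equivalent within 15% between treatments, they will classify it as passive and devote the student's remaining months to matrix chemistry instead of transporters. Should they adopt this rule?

ICP-MS will count the enriched zinc remaining after a rinse, whether it sits in the matrix, on cell surfaces or inside cells. The group wants equal counts with and without azide to mean that capture needs no energy. That requires a sound measurement of new zinc and a treatment that actually removes the energy supply.

The measurement looks well protected. The isotope distinguishes added zinc from existing stores, blanks account for binding to plastic, sodium chloride matches the added salt, and crystal violet allows for gross biomass loss. None of these, though, reports the cells' energy state. Crystal violet stains active and inactive biomass alike.

Can depletion be assumed? Azide inhibits heme-copper respiratory oxidases, but Salmonella also has relatively resistant cytochrome bd and can make ATP by fermentation. Standard tryptic soy broth diluted twentyfold still contains about 0.7 millimolar glucose, and the protocol supplies it fresh along with the inhibitor. Cells deep in the biofilm may already be adapted to limited respiration. Azide could slow their growth while leaving enough ATP to run the high-affinity zinc importer ZnuABC.

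What would equivalence mean then? It could reflect passive binding, or active transport that carried on under azide. Four cultures and a 15% margin cannot separate explanations that predict the same result, and the student could spend months on the wrong mechanism.

The comparison needs cells whose energy supply is demonstrably exhausted. A practical version would use washed biofilms in carbon-free buffer with a protonophore such as CCCP, against biofilms in the same buffer with glucose and matched solvent. Parallel wells should confirm that ATP stays at a small fraction of the control level throughout the labeling hour. If it does not, they should extend the depletion before interpreting any zinc values.

They should not adopt the azide rule. If capture remains equivalent after verified depletion, it is predominantly passive under these conditions and matrix chemistry is a reasonable next step. If it falls substantially, transporters should stay in the student's project.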